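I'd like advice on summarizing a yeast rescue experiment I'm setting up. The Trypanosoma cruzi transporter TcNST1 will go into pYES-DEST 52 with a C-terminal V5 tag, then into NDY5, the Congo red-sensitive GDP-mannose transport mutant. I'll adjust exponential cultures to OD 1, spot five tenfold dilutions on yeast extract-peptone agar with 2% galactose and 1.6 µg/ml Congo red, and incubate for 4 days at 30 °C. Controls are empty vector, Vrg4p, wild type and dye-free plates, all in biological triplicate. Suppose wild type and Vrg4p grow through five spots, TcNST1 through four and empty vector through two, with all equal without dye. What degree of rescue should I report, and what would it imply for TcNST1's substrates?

Each additional spot represents growth from a tenfold smaller inoculum. TcNST1 reaches two dilutions beyond empty vector and stops one short of Vrg4p and wild type. Equal growth without dye shows that these differences reflect Congo red tolerance, with comparable loading and no obvious burden from the construct.

Poor expression of a parasite protein would be a concern if nothing had been rescued. Here the gain over empty vector itself indicates that functional protein is being made. Expression or Golgi targeting could account for the remaining gap from Vrg4p, so that gap is no measure of relative transport rate, but it does not weaken the positive result.

The mutant is sensitive because too little GDP-mannose reaches the Golgi for normal mannosylation of its cell wall components. Restoring that supply is the most straightforward way for a nucleotide sugar transporter to restore tolerance.

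Report substantial partial rescue, with roughly 100-fold better growth on Congo red than empty vector, by dilution endpoint, and roughly tenfold or more below Vrg4p and wild type. The latter figure is a lower bound because those controls grew through the last spot. Show the plates and state that the estimates have a resolution of one tenfold step. The result is good genetic evidence that TcNST1 transports GDP-mannose in yeast, and it leaves open whether it also carries other nucleotide sugars.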